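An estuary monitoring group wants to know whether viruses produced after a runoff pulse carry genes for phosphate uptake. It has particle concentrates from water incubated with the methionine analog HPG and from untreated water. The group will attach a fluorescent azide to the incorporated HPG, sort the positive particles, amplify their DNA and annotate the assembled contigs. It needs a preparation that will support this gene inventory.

A gene enters the inventory only if its virion is detected. Signal is roughly proportional to N × f, where N counts accessible HPG residues and f is the fraction coupled to dye. Virions have small N, so a customary 30-minute reaction may leave them undetectable.

In a simple model, f = 1 − exp(−kct), with dye concentration c, time t and a rate constant k that depends on Cu(I). Raising c probably increases nonspecific staining too. We therefore keep c low, extend t and sustain k by excluding oxygen, which should also spare DNA.

Accordingly, react washed particles for six hours with 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. Use fresh, argon-purged solutions in filled, capped tubes, in darkness at room temperature. Wash, counterstain and sort within 12 hours above the identically clicked untreated control, then lyse and amplify.

This model does not establish an optimal time, so compare sample-to-control separation at 30 minutes and six hours in your own water.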